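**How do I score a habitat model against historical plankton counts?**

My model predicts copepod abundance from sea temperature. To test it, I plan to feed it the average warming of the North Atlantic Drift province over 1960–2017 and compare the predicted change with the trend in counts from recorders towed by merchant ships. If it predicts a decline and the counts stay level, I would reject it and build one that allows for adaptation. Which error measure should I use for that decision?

Any error measure would mislead you if the prediction and the counts refer to different temperature histories. In the North Atlantic Drift, the temperature trend at recorder locations departs from the province's, even with latitude and month accounted for. Sampled water can stay flat or cool while the province warms. Level counts could then be just what a sound habitat model predicts.

Before scoring anything, take one monthly 1° temperature product and extract both the cell-months matching your counts and the full provincial grid. Fit each with:

temperature = month effect + a × (latitude − mean latitude) + b × (year − start year) + Normal error

Compare b and its 95% interval between the fits. Expect a gap, which can be as large as the entire warming signal of about 0.01–0.02°C per year, or larger. Finding it does not correct the counts into a provincial trend.

With that gap, treat the observed change as a trend in the samples. Score your model on predictions for the sampled cell-months, and do not reject it for failing the province-average test.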